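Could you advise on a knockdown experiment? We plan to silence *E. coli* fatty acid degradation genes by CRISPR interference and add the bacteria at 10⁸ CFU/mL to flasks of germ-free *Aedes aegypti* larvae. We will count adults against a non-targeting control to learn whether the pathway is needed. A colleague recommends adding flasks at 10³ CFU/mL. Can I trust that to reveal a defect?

Add them, because deletion mutants in this pathway look normal at 10⁸ and yield fewer adults near 10³, even when they grow and colonise well. Heavy dosing alone would have you dismiss the pathway. I would expect similar behaviour from a strong knockdown, though 10³ may not be quite the right dose in your flasks. Verify both inocula by plating, and if the control fails, increase to the lowest dose that reliably works. Confirm silencing, count bacteria in water and larvae, and compare adult yields within each dose. Base your verdict on both comparisons.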